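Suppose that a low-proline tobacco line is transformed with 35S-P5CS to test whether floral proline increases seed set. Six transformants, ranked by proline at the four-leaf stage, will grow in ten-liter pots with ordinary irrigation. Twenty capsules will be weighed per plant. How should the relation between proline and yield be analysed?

The predictor is recorded long before the outcome develops. Such a stand-in is useful only while differences persist, and if they vanish with age, even a real dependence can give a flat slope. In Arabidopsis, 35S-driven P5CS can apparently fall silent near flowering. Should tobacco behave likewise, all six lines might have equally poor flowers, and proline would be wrongly dismissed.

The analysis should therefore use floral proline, from at least three samples per line. If it has sunk to the parental level, keep the lines. In Arabidopsis, 100 mM NaCl given twice weekly from first flowering can restore it without evident further harm to pollen. The mechanism is unknown, so tobacco needs a pilot, with wild type, parent and transformants each salted and unsalted. Check that wild-type pollen stays normal, and compare yields within the salted group only if transformant flowers clearly hold more proline than the parent's.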